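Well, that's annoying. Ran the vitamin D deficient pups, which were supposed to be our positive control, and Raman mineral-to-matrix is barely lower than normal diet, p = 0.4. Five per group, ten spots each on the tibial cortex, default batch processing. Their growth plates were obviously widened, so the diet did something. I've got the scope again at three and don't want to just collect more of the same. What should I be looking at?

Look first at where the spots landed. Vitamin D deficiency mainly leaves newly formed matrix unmineralised, while bone that has already mineralised can look fairly normal. If you picked solid mid-cortex with a good phosphate signal, you probably sampled around the defect.

Before three, open the raw spectra and check what the batch routine did. Look for rejected spectra with weak 960 cm⁻¹ peaks, since those could be your osteoid, and for baselines cutting into the matrix bands. If the bones are embedded, check for resin too. PMMA contributes heavily near 1450 cm⁻¹, and its 812 cm⁻¹ peak gives it away. Reprocess with the same local baselines throughout and plot every spot by animal, looking for a low tail hidden by the mean.

At the scope, take two pups per group and run lines inward from the periosteal and endosteal surfaces on a cross section, at matched anatomical sites. Use 50x or higher and 1 to 2 µm steps, starting just outside the tissue and continuing for 40 to 50 µm. Three lines each will do for a first look. Measure the distance between where collagen appears, using amide I, and where phosphate rises. I'd expect a wider gap and a slower rise in the deficient pups, even if the plateau is similar. If the cortex shows nothing, try the trabeculae just below the growth plate. Once you've chosen a site, measure all ten animals the same way, ideally blinded.

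Five per group will only reliably detect a difference of about two standard deviations, so look at the confidence interval before concluding there's no effect. Keep the pup as your statistical unit, as extra spots won't make up for few animals.

If the profiles also match, get von Kossa or Goldner staining on undecalcified sections. Thick osteoid seams would show you where to aim. Normal seams would suggest the diet mainly affected the growth plate, making these pups a poor positive control for cortical composition.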